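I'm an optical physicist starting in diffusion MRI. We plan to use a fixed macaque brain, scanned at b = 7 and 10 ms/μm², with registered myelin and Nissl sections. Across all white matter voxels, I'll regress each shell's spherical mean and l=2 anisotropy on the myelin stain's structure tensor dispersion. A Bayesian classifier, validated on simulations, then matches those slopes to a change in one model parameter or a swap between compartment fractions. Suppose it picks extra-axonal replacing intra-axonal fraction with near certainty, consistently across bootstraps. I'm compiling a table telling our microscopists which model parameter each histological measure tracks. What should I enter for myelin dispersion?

A pure change in fibre dispersion redistributes signal among gradient directions. It lowers the l=2 amplitude and leaves the spherical mean unchanged. Replacing intra-axonal with extra-axonal water lowers both, because extra-axonal signal is more strongly attenuated at these b values. The classifier's choice therefore most likely rests on the spherical mean falling as histological dispersion rises, something dispersion alone cannot cause in the model.

Fixation slows diffusion and can add a nearly immobile water signal, which could confuse one fraction change with another, but it does not make the spherical mean depend on orientation. Random registration errors and the projection of fibres onto a section should mostly weaken slopes. The magnitude noise floor can couple the mean to dispersion, though only modestly at adequate signal levels.

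The stain and the pooling of voxels are harder to dismiss. Staining supplies the contrast for the structure tensor, so sparse or pale myelin can read as disorder. Pooling all white matter also compares different anatomy, from tightly packed, coherent callosum to crossing regions and cortical margins, where dispersion is high and axon fraction is often lower. The regression slope then contains everything that varies alongside dispersion.

A classifier allowed only one change cannot report that dispersion rose while axon fraction fell. It will tend to choose the swap, since that explains both slopes, whereas dispersion cannot explain a nonzero mean slope at all. Bootstraps preserve this confounding, and simulations of single changes never test it, so near certainty offers little reassurance.

The entry should be orientation dispersion, marked as expected on physical grounds but unconfirmed by this analysis. The fraction swap probably reflects covariation across white matter and should not be listed as what the measure tracks. Before the entry is made firm, the regression should be repeated away from grey matter borders with myelin stain fraction and Nissl density as covariates, checking that the mean slope vanishes while the l=2 slope persists.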